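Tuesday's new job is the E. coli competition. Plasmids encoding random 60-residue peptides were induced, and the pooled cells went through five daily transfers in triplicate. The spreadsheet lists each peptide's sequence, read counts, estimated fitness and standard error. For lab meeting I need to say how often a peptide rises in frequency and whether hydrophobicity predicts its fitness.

Distinct rows may be mutants of one clone, even with good counts in all three replicates. A single family can fill a fifth of such a table, although that figure rests on little evidence, so I must check ours. Counted separately, its members could dictate both answers and exaggerate my certainty.

I'll cluster on pairwise residue mismatches by single linkage, choosing a cutoff where the groups hold steady. The hit rate and interval will count each family once, through its most precisely measured member. The hydrophobicity regression gets family as a random effect.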